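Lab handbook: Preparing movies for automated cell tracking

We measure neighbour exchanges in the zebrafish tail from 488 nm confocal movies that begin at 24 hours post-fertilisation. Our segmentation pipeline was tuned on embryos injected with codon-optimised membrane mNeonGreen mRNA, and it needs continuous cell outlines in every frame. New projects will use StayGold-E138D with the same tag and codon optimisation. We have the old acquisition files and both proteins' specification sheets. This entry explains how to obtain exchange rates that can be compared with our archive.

1. Start E138D at twice the archived power. It is about half as bright as mNeonGreen in these embryos, and faint boundaries can make the software merge cells and report false exchanges. Specification sheets describe purified protein and point towards less light. Even after a cautious discount, they can understate the power needed twofold.

2. Treat any substitute separately. mStayGold merely equals mNeonGreen and starts at the archived power, while mBaoJin is dimmer and needs a measured increase. These are approximate values from one confocal system, which is why we calibrate.

3. At the one-cell stage, inject about 40 pg of either E138D or mNeonGreen mRNA together with about 40 pg of equally tagged mScarlet3 mRNA. The red signal corrects for how much each embryo received.

4. At 24 hours, image three fields in each of about 20 embryos per construct. Keep settings identical so that differences reflect the label.

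5. Subtract each channel's laser-off background, since an offset distorts ratios. Divide mean green by mean red and average within each embryo, because the embryo is the replicate. Compare constructs using Kruskal–Wallis and Dunn's tests.

6. Calculate B as the candidate's mean ratio over mNeonGreen's, using 1 if they are indistinguishable. Below saturation, set power to archived power divided by B.

7. Confirm that raw membrane intensity and outline quality match the archive, because the pipeline was tuned on those images.

8. Record several hundred frames in triplicate at several powers, normalise to starting intensity, and compare fading at matched initial signal. Equal-power comparisons flatter a dim label. E138D should outlast mNeonGreen even at doubled power, although bleaching is less well established than brightness.

9. Log power after the objective and scanned area, since quartering the area quadruples average irradiance.

10. Check some early and late outlines by eye before calculating exchange rates. Recalibrate if the stage, tag or temperature changes, or if you move to a stable line.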